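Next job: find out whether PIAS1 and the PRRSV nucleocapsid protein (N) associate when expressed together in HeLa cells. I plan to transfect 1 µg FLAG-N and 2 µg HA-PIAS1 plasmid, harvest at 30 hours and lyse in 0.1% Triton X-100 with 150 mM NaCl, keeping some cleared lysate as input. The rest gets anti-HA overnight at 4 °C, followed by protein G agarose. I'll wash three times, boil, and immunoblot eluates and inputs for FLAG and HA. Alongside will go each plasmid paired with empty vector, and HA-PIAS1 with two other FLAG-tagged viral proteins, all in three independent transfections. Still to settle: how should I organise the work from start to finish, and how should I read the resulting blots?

The main way to be misled here is for abundant, basic N to stick to the antibody or agarose. Your FLAG-N plus empty vector sample measures that, provided it gets the same anti-HA, beads and washes. The background only cancels if both lysates contain similar amounts of N, though, and PIAS1 could change N's expression or solubility. A modest difference could explain a slightly stronger band, but hardly a strong band against a nearly blank control. Your inputs will show whether this matters.

The other difference is that only the test beads carry PIAS1 and whatever is attached to it. Both proteins can bind nucleic acid, so a bridge is possible, and the other viral proteins won't exclude it unless they also bind nucleic acid. That limits a claim of direct binding, but you are asking about association. A Benzonase-treated aliquot with magnesium would be a useful follow-up.

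Run the experiment as planned, processing all conditions from each transfection together and topping up to 3 µg DNA with empty vector. Lyse cold with protease inhibitors, adding N-ethylmaleimide if you want to preserve SUMO conjugates. Save about 5% as input, precipitate equal amounts of protein, and wash identically. Use a gradient gel and 0.2 µm membrane to resolve and retain N at about 15 kDa, below the antibody light chain, alongside PIAS1 at roughly 75 kDa. Read the inputs first, confirming soluble bait and comparable N, then check HA-PIAS1 recovery, and finally compare FLAG in the eluates at one exposure. N reproducibly enriched over the N-only control supports association in co-expressing cell lysates, and selectivity is supported if the other viral proteins are well expressed but not recovered. Equal N with and without PIAS1 is background. No N despite good inputs and bait recovery means no detectable association under these conditions.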